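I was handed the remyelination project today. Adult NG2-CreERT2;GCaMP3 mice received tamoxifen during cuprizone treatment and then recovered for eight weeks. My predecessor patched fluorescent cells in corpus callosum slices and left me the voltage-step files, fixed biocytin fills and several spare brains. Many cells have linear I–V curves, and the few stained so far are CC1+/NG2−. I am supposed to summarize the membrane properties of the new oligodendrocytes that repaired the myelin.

I should call these cells "differentiating (putatively premyelinating) oligodendrocytes" until I see their sheaths, and say that they were picked by live fluorescence. In this line, GCaMP3 gets dimmer as oligodendrocytes mature. The cells that did the repair may thus be the very ones my predecessor could not see. Eight weeks of recovery is no reassurance, since precursors keep differentiating and acquire CC1 and a linear curve before they wrap axons.

What I need most is myelin basic protein (MBP) staining of the fills. I will keep CC1 and NG2 too, on separate cells if I run out of channels. These slices are thick, so I will use 1% Triton and four nights of primary incubation. A blank cell only counts as negative if myelin next to it stains at the same depth. In a poorly repaired patch, I may have to leave it unscored.

Callosal myelin is crowded enough that a projection could make almost anything look positive. I will take confocal sections about 0.3 µm apart and follow each process. If it continues into an MBP+ sheath, I have a myelinating cell, whatever I expected. If the cell is linear and CC1+/NG2− with ramified, MBP-negative branches, it is premyelinating. If it is NG2+/CC1−, rectifies and has sodium currents, it is a precursor. I will summarize each group separately.

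How sure am I that the bias applies here? The evidence is qualitative and comes from cortex, so I cannot take it for granted in recovering white matter. I will section the spare brains, amplify with anti-GFP and compare the stages with those patched. If sheath-bearing cells appear only after amplification, that supports my suspicion.

Even if no fill has sheaths, I must not write that repair failed. I would instead propose new recordings with a reporter that we have shown remains bright in myelinating cells.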